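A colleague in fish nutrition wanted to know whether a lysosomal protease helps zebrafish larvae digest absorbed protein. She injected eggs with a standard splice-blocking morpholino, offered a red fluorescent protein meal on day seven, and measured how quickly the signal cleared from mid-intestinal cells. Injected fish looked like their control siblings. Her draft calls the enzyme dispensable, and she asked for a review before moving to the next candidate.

The conclusion is premature. Little activity remains from an egg injection after a week, so the enzyme may have been back to normal when she tested it.

The most useful change is to put the same morpholino in the water shortly before the meal. The cells she studies take up gut contents by pinocytosis. Although plain oligos are often assumed to stay trapped in endosomes, enough reaches its target here to give partial knockdown. She needs neither a conjugate nor gavage, and should repeat the work as follows.

1. Prepare 20 µM morpholino in fish water, using 100 nmol for 5 ml. Prepare a matched control bath for siblings.
2. Add larvae at six days post fertilization and leave them for 24 hours. Allow about 48 hours if the protease is stable.
3. Give the meal, keeping the oligo at full concentration until the clearance measurement ends.
4. In spare larvae, check that fluorescein-tagged oligo marks the same segment as horseradish peroxidase, stained histochemically after two hours at 10 mg/ml. By flow cytometry, the tag should appear in cytokeratin-positive epithelium and be absent from macrophages and neutrophils.
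5. Pool 50–100 intestines from larvae given tagged blocker, sort the fluorescein-positive cells, and compare them with tagged-control cells by quantitative RT-PCR. Whole-larva RNA would bury the change under unaffected tissue.
6. Score clearance only in the uptake segment. Confirm any difference with an independent oligo and a concentration series that includes 20 µM.
7. Feed fluorescent microspheres to a parallel group to rule out altered intake or transit.

This approach has been tried on few genes, which makes step 5 essential. Even with altered splicing, leftover enzyme could sustain digestion. She would need a genetic knockout to call the protease dispensable.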